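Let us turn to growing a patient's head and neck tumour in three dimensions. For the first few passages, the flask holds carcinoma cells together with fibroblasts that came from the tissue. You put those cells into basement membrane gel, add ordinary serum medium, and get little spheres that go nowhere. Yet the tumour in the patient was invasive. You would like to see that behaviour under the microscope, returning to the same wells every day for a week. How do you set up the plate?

Most of you will reach for collagen I. Think about what the fibroblasts will do with it. They become activated and haul on the fibres, probably through integrins, and by about day five your gel may be ruined. On the way, the tumoroid appears to shrink, which you could mistake for a treatment effect. Nobody has established a safe dose. So remember this above all: use Matrigel alone, at 4 mg/mL, and get your invasion from the medium.

You make that medium in two halves. For one, take cancer-associated fibroblasts, preferably myofibroblastic ones at about passage four, and bring them to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Harvest the liquid, spin it, pass it through a 0.22 µm filter and freeze a pooled batch at −80°C. The other half is complete Endothelial Cell Growth Medium 2, with its growth factors. Don't just cut the serum, because you will lose your fibroblasts.

Now lay down 30 µL of Matrigel per well of a 96-well imaging plate and wait two hours. Add 10 µL more and, while that is still liquid, inject 5,000 cells in 5 µL into the middle. Keep them together, since scattered cells give tiny, slow structures. If you don't need them embedded, spot them on top, where they grow faster. Feed your half-and-half mixture. Every two or three days is a sensible guess for changing it.

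From your images, take the area, then divide the squared perimeter by 4π times that area. You get one for a circle and more as the edge turns ragged. Stain for E-cadherin and vimentin to see that both cell types survived, and don't call double-positive cells fibroblasts, because they may be tumour cells in partial transition.

Finally, experience with this is slim. Carry untreated wells from each patient to the end, looking for retracting gel and fibroblasts spreading on the bottom, and validate longer runs or irradiation yourselves.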